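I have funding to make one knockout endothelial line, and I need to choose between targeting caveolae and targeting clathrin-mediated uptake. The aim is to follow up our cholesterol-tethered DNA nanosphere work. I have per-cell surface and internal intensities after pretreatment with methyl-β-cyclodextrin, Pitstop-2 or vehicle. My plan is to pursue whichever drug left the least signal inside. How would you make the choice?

Open the surface measurements before ordering anything. I would expect them to be down as well, because these pretreatments can reduce attachment even through a synthetic tether. Your ranking could send you after the drug that best prevents binding.

For each drug, subtract background and calculate S = surface / vehicle surface and I = internal / vehicle internal. A pathway becomes a candidate when I is well under S. Matching declines do not justify a knockout.

Next, titrate spheres on vehicle cells and plot internal against surface intensity, since the relationship is not proportional. Rank the drugs by how far they fall below that curve at doses that leave cells healthy.

Be particularly wary of cyclodextrin, which may disturb cholesterol tethering. Repeat with click anchors and untethered spheres, and measure binding at 4 °C. If its effect largely disappears without the cholesterol tether, the case for caveolae is weak.

Evidence in this area is sparse and drug rankings may not transfer, so fund the target that survives your own checks.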